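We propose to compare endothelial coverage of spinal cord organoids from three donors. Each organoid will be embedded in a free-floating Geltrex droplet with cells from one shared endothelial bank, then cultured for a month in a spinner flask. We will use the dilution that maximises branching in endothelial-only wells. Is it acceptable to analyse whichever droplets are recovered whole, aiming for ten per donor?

Differences between endothelial preparations would ordinarily worry me, but the shared bank answers that. I am less comfortable with optimising in isolation and at rest for a process that is neither. Qualities called on only by the real conditions get no credit in such a test. Plant biologists meet this pattern, its cause unknown, in seedlings low in the hormone auxin, whose roots pass for normal lying flat under constant light but fail when grown upright through a dark-to-light switch.

Your wells cannot reward resistance to stirring. I suspect that they will select a fragile gel, leaving too few whole droplets, and perhaps an unrepresentative set. Unequal losses could then pass for a donor effect.

In shaken cerebral organoid cultures, 60% Geltrex already breaks easily, and 80% is the better starting point. Although 80% supports few connections by itself, the droplet is only a temporary carrier, and networks form once its degradation lets the cells reach the tissue. Your organoids and flask may have different limits. Please run 80% and adjacent concentrations in the spinner with real organoids, at 2,000 cells per µL, recording breakage and CD31 coverage. Choose one that gives both durable droplets and networks, size the batches from its recovery rate, and report losses for each donor.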